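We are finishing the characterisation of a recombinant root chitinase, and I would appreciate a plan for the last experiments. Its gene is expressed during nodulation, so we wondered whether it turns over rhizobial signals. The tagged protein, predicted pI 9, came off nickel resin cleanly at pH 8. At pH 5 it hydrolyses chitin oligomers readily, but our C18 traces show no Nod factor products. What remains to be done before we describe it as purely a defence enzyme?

First give it a chance to act at neutral pH after different handling. Your procedure can produce a false negative for Nod factors, and good oligomer hydrolysis does not exclude that.

Start again from cells, keeping lysis and nickel purification cold and at pH 7.5. Elute in 1.5 resin volumes with 600 mM imidazole, checking the buffer's pH after adding the imidazole. Without delay, add a matching volume of glycerol and sufficient 500 mM sodium acetate (pH 4.0) to give pH 7.0. Use the protein right away, diluting it far enough to avoid any need for dialysis.

Each 100 µL reaction should hold 25 mM potassium phosphate (pH 7.0), 60 µM Nod factor, 0.5% DMSO, 10 µg/mL BSA and 0.25 µg/mL chitinase. Treat an empty-vector preparation identically. Following 12 hours at 37 °C, run butanol extracts on your column and identify new peaks by mass.

This combination is established for just one chitinase, and why it works is uncertain. Should it fail, vary pH from 5 to 7, add more enzyme with matched imidazole controls, and try different Nod factors. Should it succeed, ask whether knockout roots degrade less signal.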